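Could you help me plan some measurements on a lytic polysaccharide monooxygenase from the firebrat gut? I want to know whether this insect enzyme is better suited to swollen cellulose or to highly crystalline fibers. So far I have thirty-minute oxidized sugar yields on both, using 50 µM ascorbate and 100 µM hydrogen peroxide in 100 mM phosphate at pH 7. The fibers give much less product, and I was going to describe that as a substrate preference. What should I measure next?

Each copper reduction supports many cleavages, so slow reduction lowers yield only when re-reduction becomes limiting, as it may on poorly accessible fibers. Phosphate slows reduction about tenfold in some of these enzymes and hastens inactivation, which could exaggerate your preference. Evidence is thin, so test yours directly. Record full time courses on both substrates in phosphate and MOPS at matched pH and temperature, comparing initial rates and total turnover separately. Add fresh enzyme to curves that stall with peroxide remaining, since a restart indicates inactivation. Then vary ascorbate from 25 to 800 µM. A buffer gap that widens at low ascorbate suggests limiting reduction.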